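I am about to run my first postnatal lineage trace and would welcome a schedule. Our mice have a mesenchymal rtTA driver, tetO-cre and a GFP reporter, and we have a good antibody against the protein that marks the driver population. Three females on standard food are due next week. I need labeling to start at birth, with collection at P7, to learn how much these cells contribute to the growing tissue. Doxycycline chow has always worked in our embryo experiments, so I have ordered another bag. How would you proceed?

Use the chow, but start induction by injecting the pups themselves. Once they are born, the mother's dose reaches them only in milk, probably in amounts too small for good labeling. You would risk underestimating the lineage, even if you injected her as well.

Leave the females on standard food until they deliver. At P0, give each pup 100 mg/kg doxycycline intraperitoneally, once. A handy solution is 10 mg/mL in sterile saline, of which a 1.6 g pup needs 16 µL. Choose a needle no thicker than 30 gauge and watch for fluid escaping. Start the mother on 625 mg/kg chow that day and continue to P7, remembering that this marks a week of driver expression.

Use your antibody to determine what fraction of the target population has GFP, and confirm that GFP cells are rare in untreated mice of matching genotype. If coverage disappoints, examine your technique before trying extra doses. The case for injection rests on limited experience, so include a chow-only litter to see how much it matters for your driver.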